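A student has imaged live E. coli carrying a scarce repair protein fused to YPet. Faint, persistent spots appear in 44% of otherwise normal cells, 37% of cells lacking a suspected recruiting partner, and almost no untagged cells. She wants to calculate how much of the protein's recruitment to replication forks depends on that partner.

A cell scores positive through binding, with probability p, or background, with probability b. Assuming independence, the positive fraction f satisfies 1 − f = (1 − p)(1 − b), so p = (f − b)/(1 − b).

Untagged cells cannot supply b, because free fluorophore itself can produce stationary spots in roughly 30% of cells. Labs differ here, so measure b in both strains using YPet alone under the same promoter. Compare p values only where the excess beats replicate scatter and drops without replication. If neither strain qualifies, partner dependence is unmeasurable at your detection limit, calibrated using subunits of known stoichiometry.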